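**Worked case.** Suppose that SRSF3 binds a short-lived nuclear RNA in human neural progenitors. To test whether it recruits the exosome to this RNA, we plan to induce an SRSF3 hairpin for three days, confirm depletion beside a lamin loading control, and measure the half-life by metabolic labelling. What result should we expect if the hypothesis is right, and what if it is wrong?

**Solution.** The design removes a whole protein to test just one of its jobs. Where several functions rest on one component, they can fail together, making the chosen job seem more necessary than it is. The protein ATG2A, for instance, both holds membranes together and passes lipids between them. Mutants meant to stop only the passing can also hold poorly, so their failure in cells does not single out lipid transfer.

Here the job under test is recruitment, and the accompanying failure could be in the supply of decay factors. SRSF3 knockdown in HeLa cells also lowers the exosome adaptor NEXT, by an unsettled mechanism. We should therefore expect a longer half-life if the hypothesis is right, but may get one even if it is wrong. Binding does not decide between these.

Whether progenitors lose NEXT must be measured. Probe induced and control cells for its subunits RBM7, ZCCHC8 and MTR4, and for the core exosome protein RRP40, using dilutions of control lysate to judge partial losses. Assay a promoter upstream transcript as a known NEXT substrate. If proteins and substrate are unchanged, this indirect route is unlikely. If NEXT falls, conclude from stabilisation only that SRSF3 promotes turnover, possibly by maintaining the decay machinery.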